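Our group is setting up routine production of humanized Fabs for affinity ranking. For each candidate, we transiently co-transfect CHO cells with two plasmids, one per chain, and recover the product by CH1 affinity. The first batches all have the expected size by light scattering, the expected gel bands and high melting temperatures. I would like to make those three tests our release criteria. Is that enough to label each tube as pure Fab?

No, because a tube containing little Fab could pass all three. Depending on sequence, a humanized Fd chain (VH-CH1) can self-associate, bypass the chaperone BiP and be secreted alongside Fab. This stable, disulfide-bonded homodimer is captured by your resin and resembles Fab in each test, so you could overestimate active concentration and misrank candidates.

Make non-reduced intact LC-MS a release requirement. For every candidate, sum the chain masses for Fd–light, Fd–Fd and light–light, take off 2 Da per disulfide, adjust for modifications and search for all three.

Also express each new heavy chain alone through the same purification. Abundant dimer flags susceptibility, although it does not measure contamination in a production batch. CDR3 length or charge cannot clear a candidate.

Where dimer turns up, determine the calibrated molar Fd:light ratio, R, from the resolved, reduced chains. Its fraction is (R−1)/(R+1), assuming Fab is the only other species. Raise the light-chain plasmid share, then reassess mass and binding. Reserve the label "pure Fab" for batches with measured pairing.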